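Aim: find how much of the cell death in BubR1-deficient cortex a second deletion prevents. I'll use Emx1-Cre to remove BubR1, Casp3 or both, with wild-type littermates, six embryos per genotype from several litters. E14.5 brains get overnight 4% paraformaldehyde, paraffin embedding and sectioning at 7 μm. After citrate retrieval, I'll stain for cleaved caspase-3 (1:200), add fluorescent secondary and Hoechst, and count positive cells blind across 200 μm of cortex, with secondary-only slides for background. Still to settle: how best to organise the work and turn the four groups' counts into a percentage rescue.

The stain detects the product of the gene I'm deleting. Casp3-deficient cells cannot make cleaved caspase-3, so the double mutant will score near zero whether its cells survive or die. This would look like almost complete rescue even if none occurred. BubR1-deficient cells with severe segregation errors could still die through caspase-7 or caspase-independent routes, and neither blinding nor secondary-only slides would reveal that.

The readout therefore has to change. I'll keep cleaved caspase-3 only as a check on deletion, and use adjacent sections for TUNEL and counts of pyknotic nuclei. Losing caspase-3 can also delay DNA fragmentation and alter nuclear condensation, so those counts need support from measures of survival: cortical thickness, total nuclei, and PAX6, TBR2 and TBR1 cell numbers. A later stage, such as E18.5, will help distinguish prevented death from postponed death.

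I'll put all four genotypes in each staining batch, count matched cortical levels blind, and average several sections per embryo. Each embryo is one replicate, with litter included in the model. Dying cells will be expressed per total nuclei, because cortical thickness will differ.

Using the new death measure, percentage rescue is 100 × [1 − (double mutant − Casp3 mutant)/(BubR1 mutant − wild type)], reported with a confidence interval. I'll call it rescue only if surviving cell numbers recover too. If TUNEL falls but the cortex stays equally depleted, death has probably just changed form.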